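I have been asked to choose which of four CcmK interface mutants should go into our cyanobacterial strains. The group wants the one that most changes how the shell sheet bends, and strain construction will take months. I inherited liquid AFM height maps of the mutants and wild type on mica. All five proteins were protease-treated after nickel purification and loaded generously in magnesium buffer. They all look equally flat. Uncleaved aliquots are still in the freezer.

I cannot rank anything from these maps. Untagged sheets stuck directly to mica may be pulled flat whatever their preferred shape, so I could discard the very mutant we want.

The uncleaved aliquots are what I need. Their flexible histidine tags should anchor the sheets while leaving room to bend. After confirming that tag position and linker match across all five, I will deposit 50–100 ng of each in MES at pH 6.5 without divalent cations. If binding fails, I will drop half a pH unit before considering magnesium.

I will rescan for up to an hour, looking for islands surrounded by bare mica. A layer standing roughly a nanometer above its structural thickness would support tethering. For each patch, I will calculate arctan(rim rise / horizontal distance), then rank the mutants by their difference from wild type.

Some may stay flat even when tethered. The flattening explanation is likely but unproven, so I will recheck the leading candidate with another linker. Only the strains can show what happens in cells.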